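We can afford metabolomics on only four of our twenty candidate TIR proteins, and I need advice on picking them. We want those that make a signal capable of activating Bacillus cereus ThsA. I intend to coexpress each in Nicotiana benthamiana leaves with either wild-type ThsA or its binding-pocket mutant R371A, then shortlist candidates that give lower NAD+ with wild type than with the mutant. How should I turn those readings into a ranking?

Replace the R371A reference before you rank anything. Overexpressed in N. benthamiana leaves, that mutant drains more NAD+ than unstimulated wild type without a signal producer, and it kills tissue in roughly five days. A real but modest producer could leave as much NAD+ with wild type as with R371A, and you would discard it. Any substitute pocket mutant would first need comparing with unstimulated wild type in your plants.

Instead, give each candidate three treatments: the candidate with wild-type ThsA, its catalytically dead version with wild-type ThsA, and the candidate with dead ThsA N112A. The last reveals TIR proteins that consume NAD+ themselves. Include empty vector, and use ThsB-Auto and its inactive E85Q mutant with wild-type ThsA as benchmarks. Infiltrate partners at OD600 0.40 each, with p19 at 0.05, and measure NAD+ at 40 hours in at least three runs.

For each candidate, divide NAD+ in the fully active pairing by the lower of its two control values. Send the four with the smallest ratios, consistently below one, for metabolomics.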